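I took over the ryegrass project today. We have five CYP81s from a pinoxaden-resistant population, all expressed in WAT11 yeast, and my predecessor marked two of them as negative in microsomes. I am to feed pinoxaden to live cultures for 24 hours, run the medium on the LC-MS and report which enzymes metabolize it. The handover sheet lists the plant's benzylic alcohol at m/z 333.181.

I should expect the carboxylic acid, [M+H]+ 347.160. A day is long enough for that alcohol to vanish, because yeast reductases can recover aldehyde but acid formation is effectively irreversible. I'll extract 347.160 alongside 333.181 and the aldehyde at 331.165, require signal above empty vector, and confirm it by fragmentation.

Both microsomal negatives stay in, since they may yield acid in live cells. Cultures can miss activity too, even while oxidizing an easier herbicide, so I won't call any enzyme inactive until it has failed in both assays.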